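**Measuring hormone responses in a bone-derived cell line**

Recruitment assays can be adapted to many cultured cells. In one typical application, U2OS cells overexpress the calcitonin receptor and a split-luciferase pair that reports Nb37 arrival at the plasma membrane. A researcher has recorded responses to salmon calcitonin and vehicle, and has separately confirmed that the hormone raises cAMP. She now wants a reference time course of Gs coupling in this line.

A rise in cAMP does not show that all Nb37 recruitment comes from Gs. The sensor also responds to Gq/11 activation, and the calcitonin receptor can engage both families. The reference curve should therefore be recorded under Gq/11 blockade.

Divide cells suspended with 5 µM coelenterazine-h into two portions. Incubate one with **1 µM YM-254890 for 30 minutes at 37°C, retaining it throughout measurement**. Handle the other identically with matched 0.1% DMSO. Follow each for 5 minutes before and 30 minutes after adding hormone or vehicle.

Convert every trace to a fold change over its own mean baseline, and subtract the average vehicle trace from the average hormone trace for each portion. The response remaining with inhibitor is the Gs time course. The response lost approximates the Gq/11 component, since the pathways may interact.

This approach rests on limited work in HEK293 cells, so its importance in U2OS cells must be checked. Compare the entire curves, especially any early peak. Matching curves mean the inhibitor is unnecessary for this receptor and compartment.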